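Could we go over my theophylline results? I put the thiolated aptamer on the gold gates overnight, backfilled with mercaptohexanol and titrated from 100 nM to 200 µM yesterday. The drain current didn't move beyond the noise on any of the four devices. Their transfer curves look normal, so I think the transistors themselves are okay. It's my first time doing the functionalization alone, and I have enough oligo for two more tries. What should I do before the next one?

Check that the aptamer reached the gold before using more. My first suspect is an unreduced thiol, since these oligos usually ship as disulfides.

1. Test your existing gates with 1 to 2 mM theophylline in buffer containing 5 mM magnesium, which the standard aptamer needs. Surface binding can be much weaker than in solution. A response absent with caffeine means your coating worked.

2. If they stay flat, compare ruthenium hexammine signals in dilute Tris against a gate with only mercaptohexanol. No extra surface charge suggests missing or degraded oligo.

3. For the next coating, reduce with a hundredfold excess of fresh TCEP for an hour. Fold, apply at 1 µM to freshly cleaned gold overnight in a humid box, then backfill with 1 mM mercaptohexanol for an hour.

4. If your aptamer is RNA, use RNase-free solutions, add magnesium only after heating, and shorten immobilization to two hours.

If oligo is present but silent, it may be binding without changing shape. Temperature alters the unbound fold, so retest at about 18 and 37 °C from settled baselines, looking for a response in either direction. That may not help this aptamer, but it costs no oligo.

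Failing that, try a fivefold lower coating concentration and read the gate directly by impedance, which separates the chemistry from transistor sensitivity. Normal transfer curves do suggest healthy transistors, so reuse them, and rehearse the cleaning and backfill on spare gold first.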